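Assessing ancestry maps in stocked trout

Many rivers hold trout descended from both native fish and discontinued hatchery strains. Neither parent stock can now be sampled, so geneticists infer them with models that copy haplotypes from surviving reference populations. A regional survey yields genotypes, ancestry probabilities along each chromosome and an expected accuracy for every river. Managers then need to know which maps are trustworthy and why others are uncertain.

Divergence between parent stocks helps when all else is equal. Rivers, however, differ in stocking date, mixture proportion and reference quality, so parental Fst may barely track accuracy. Even very different stocks blur together when each reference resembles them equally.

The statistic Rst measures the contrast that the references supply. To obtain it, sort segments into stocks a and b by highest probability, omitting rivers where one stock is almost absent. Estimate Fst, denoted F, between each stock and each reference p. Use the Weir–Cockerham estimator with local sample counts, accumulating numerators and denominators separately before division. Then:

Rst = mean over references of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

Compare only rivers fitted with similar reference sets. An uncertain map with weak contrast suggests unsuitable references, whereas one with strong contrast suggests old mixing or very little of one stock.

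Rst explains only a small share of the variation in expected accuracy, rests on narrow evidence and has no agreed threshold. Low values nevertheless mark fits that may be overconfident. Check these with independent dating and with simulated hybrids whose real parents are absent from the references.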